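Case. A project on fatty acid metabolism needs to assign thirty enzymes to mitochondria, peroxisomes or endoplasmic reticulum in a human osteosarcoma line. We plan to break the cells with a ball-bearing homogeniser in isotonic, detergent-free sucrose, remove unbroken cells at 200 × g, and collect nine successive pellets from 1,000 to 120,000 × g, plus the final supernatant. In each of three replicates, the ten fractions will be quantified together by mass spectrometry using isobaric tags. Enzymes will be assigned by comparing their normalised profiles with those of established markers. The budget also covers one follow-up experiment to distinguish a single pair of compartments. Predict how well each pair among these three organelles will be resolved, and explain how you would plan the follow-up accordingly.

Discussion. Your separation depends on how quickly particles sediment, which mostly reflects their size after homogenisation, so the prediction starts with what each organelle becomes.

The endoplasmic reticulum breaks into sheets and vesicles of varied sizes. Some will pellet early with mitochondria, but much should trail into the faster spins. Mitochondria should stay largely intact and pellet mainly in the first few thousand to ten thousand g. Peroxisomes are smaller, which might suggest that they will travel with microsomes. Could their density make up for that and bring them down with mitochondria? Pelleting rate scales with diameter squared but only linearly with excess density, so half the diameter means roughly fourfold slower sedimentation, which a modest density advantage is unlikely to cancel. The two will contaminate each other's pellets, but profiling needs only reproducibly different distributions. Gentle breakage should preserve the size difference, and nine spins are spaced finely enough to show peroxisomes peaking later than mitochondria.

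That puts peroxisomes in the middle pellets. A gentle homogeniser is unlikely to reduce all the reticulum to tiny vesicles, so many of its sheets and tubules should arrive there too. Contacts with mitochondria will drag some reticulum down early, but probably only enough to add a shoulder.

I therefore expect mitochondria to resolve well from reticulum and clearly from peroxisomes, with peroxisomes and reticulum the likeliest overlap. My confidence is moderate, because your particle sizes are unmeasured and fractionation results differ between laboratories and tissues.

Run the main experiment unchanged, and provisionally reserve the follow-up for peroxisomes versus reticulum, using an iodixanol equilibrium gradient to sort them by density. Confirm from the full marker profiles that they are the closest pair before spending the money, and blot the gradient fractions for both organelles before sending them for mass spectrometry.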